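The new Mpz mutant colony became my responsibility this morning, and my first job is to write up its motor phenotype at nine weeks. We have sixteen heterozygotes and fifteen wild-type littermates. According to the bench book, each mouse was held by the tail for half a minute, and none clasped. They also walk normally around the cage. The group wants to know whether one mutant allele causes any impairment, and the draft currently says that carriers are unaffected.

I should record a full six minutes of continuous tail suspension before accepting "unaffected". Carriers with mild neuropathy may look just like their littermates for a couple of minutes and then gradually narrow their stance. Most wild types will still be wide at the end. Half a minute gives them no time to separate.

I will obtain approval, hang each mouse from a fixed bar facing the camera, and end the session if it becomes distressed. On coded videos, I will measure the heel-to-heel angle at the tail base every ten seconds, leaving out twists and climbs. That is a working convention, still unvalidated. Then I will compare per-mouse averages at 1–2 minutes and, most importantly, 4–5 minutes. Late minus early will show the progression.

Our allele may have its own timing, so I want a plot by minute as well. If controls close too, I will check the setup and strain. Narrowing in carriers sends me to rotarod and nerve conduction. Otherwise, the draft will say "no narrowing during six minutes at nine weeks".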